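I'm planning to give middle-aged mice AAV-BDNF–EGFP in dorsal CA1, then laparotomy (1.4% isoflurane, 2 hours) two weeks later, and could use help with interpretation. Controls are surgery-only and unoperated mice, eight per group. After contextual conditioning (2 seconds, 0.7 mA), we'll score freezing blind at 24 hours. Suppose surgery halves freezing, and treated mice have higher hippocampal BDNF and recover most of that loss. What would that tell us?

Your treated mice receive several things besides BDNF, so it helps to ask what each does. The needle and infused fluid cause a small injury, the capsid and vector DNA can stimulate glia, and EGFP is a foreign protein that can stress cells at high levels. Any of these could shift endogenous BDNF. However, the injury response should largely have subsided by two weeks, when transgene expression is substantial. To explain your result, these incidental effects would have to raise BDNF durably and reverse most of a large memory deficit. That is unlikely, and persistent inflammation or EGFP toxicity would more probably worsen memory. The earlier anaesthetic is similarly unlikely to give that much protection a fortnight later.

BDNF itself also does more than repair a deficit. It can strengthen learning in healthy animals and, in excess, alter excitability or activity. Meanwhile, the shock, handling and chamber can reveal differences in sensitivity or general immobility. For those to mimic rescue, treated mice would need to be markedly stiller or more shock-reactive, which is not the likeliest effect of local dorsal CA1 expression and should be visible in pre-shock freezing and shock responses. General memory enhancement is more plausible, but it limits the claim about mechanism without undoing the benefit.

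I would take your result as good evidence that raising hippocampal BDNF beforehand protects against most of the contextual memory deficit caused by laparotomy under isoflurane. It would not by itself show that surgery impairs memory by lowering BDNF, or that treatment after surgery would work. Confirm CA1 expression, and compare BDNF in your surgery-only and unoperated groups to see whether there is a loss to restore. An AAV-EGFP surgical group would formally settle the vector question, and an unoperated AAV-BDNF group would distinguish specific protection from general enhancement.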